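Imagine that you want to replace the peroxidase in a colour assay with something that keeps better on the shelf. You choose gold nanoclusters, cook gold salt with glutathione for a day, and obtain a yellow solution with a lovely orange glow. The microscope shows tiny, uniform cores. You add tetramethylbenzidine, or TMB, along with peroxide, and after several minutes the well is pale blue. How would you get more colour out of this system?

Most of you would add more clusters or wait longer. You would get some extra blue, but the largest loss has already happened in the flask. That mixture sits at about pH 2. Grow the clusters at pH 10 and the same amount of gold works around thirty times faster. You would never guess it from their mass or ligand content, which hardly change. Gold oxidation state or ligand bonding might explain it, but the mechanism remains unsettled.

Here is how you make twenty millilitres. Start with 14.72 mL of water and 2.00 mL of fresh 20 mM chloroauric acid. Quickly add 3.00 mL of 20 mM reduced glutathione, giving one and a half thiols per gold. Now underline this part. Before you heat anything, put in 280 µL of 1 M sodium hydroxide, measure the pH, and adjust it to about 10.

Hold the flask at 70 °C for 24 hours, stirring at 500 rpm. Resist helping it along with borohydride or ethanol, because you will lose activity. Then exchange into phosphate-buffered saline with three 15-minute spins at 5,000 × g on 10 kDa filters, and finish through a 0.22 µm membrane.

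Should the assay be basic too? No, even neutral conditions slow it down. You make the clusters in base and use them in acid, at about pH 3, with TMB and 1 M peroxide. Take the earliest linear slope at 652 nm and subtract a blank without clusters. If the line curves too soon, dilute.

This advice rests on little evidence so far, so make a small batch the old way and race the two at equal gold. If they finish close together, check your synthesis pH and vary the hydroxide dose. And remember that ten is a working value, which may be neither the optimum nor right for another ligand, metal or substrate.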